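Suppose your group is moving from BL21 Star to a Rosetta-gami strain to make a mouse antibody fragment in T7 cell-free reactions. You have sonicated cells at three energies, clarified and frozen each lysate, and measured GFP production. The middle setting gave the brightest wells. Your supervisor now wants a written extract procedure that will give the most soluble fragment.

Test sonication energy and run-off together before you write that procedure. Run-off means incubating clarified lysate for an hour at 37°C and then spinning it again. It may add nothing, or even cost yield, after optimal lysis, yet restore activity after excessive lysis. If you test it only at your best energy, you will never see that reversal.

Take half, one, and two times your expected optimum in joules per milliliter. Prepare each with and without run-off, from both exponential and stationary cultures. Assay those twelve extracts in triplicate for 20 hours at 30°C. Measure the soluble fragment itself, because GFP can favor a different extract.

Now, for every energy and harvest, divide the yield with run-off by the yield without. Expect a ratio above one at the highest dose, and use ANOVA to test the interaction between energy and run-off. Choose by absolute yield, though, since a rescued extract often still trails one lysed optimally. This behavior is known from only a few strains and proteins, so confirm your winner with a fresh preparation.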